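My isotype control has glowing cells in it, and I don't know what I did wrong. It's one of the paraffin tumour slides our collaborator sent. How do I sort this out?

You may have done nothing wrong, as autofluorescence is the likeliest cause. Dewax a spare section, do your usual retrieval, mount it without antibodies and image every channel at the same settings. Run a secondary-only section alongside it.

If the unstained cells glow in several channels, look for red blood cells, granular macrophages or necrosis. Moving to far red usually helps most. You can also try 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after staining, though it adds some far-red background.

If tumour cells glow mainly in one channel, they may carry a strongly expressed GFP or red reporter, which can partly survive paraffin processing. This varies between reporters and labs, and is less likely after heat retrieval. Ask your collaborator whether the cells or animals were labelled, then confirm with an antibody to the reporter and use another channel.

If the glow first appears with the secondary, it's binding the tissue, particularly if you're using anti-mouse on mouse tumours. Use a mouse-on-mouse block or a primary from another species, with a cross-adsorbed secondary.

If only the isotype slide glows, check that it matches your primary in micrograms per millilitre, since equal dilutions can be misleading. Spin it to remove aggregates and block with 5 to 10% serum from the secondary's host.

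Should the tissue fluoresce in every usable channel, switch to HRP and DAB with a peroxidase block.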